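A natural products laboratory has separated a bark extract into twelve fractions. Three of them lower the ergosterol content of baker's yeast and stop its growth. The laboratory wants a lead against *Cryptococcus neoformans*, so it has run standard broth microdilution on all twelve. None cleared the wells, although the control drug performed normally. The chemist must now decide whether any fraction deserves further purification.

Before discarding the three sterol-lowering fractions, assay them in both air and 5% CO2. Standard plates sit in about 0.04% CO2, far below the level in tissue. At the tissue level, *C. neoformans* remodels its membranes and can succumb to lipid synthesis inhibitors that it otherwise tolerates.

Make two identical twofold dilution plates in RPMI 1640 with 165 mM MOPS at pH 7, without serum or Tween 80. Seed both from one suspension at 1,000 cells/mL, 200 µL per well. Apply breathable seals and hold one plate in each atmosphere at 35°C for 72 hours. Provided that the pH has held and each plate's untreated wells have grown adequately, record the lowest concentration that prevents visible growth (the MIC).

Divide the air MIC by the CO2 MIC, and accept a repeatable ratio of four or more as real. Pursue fractions whose potency in CO2 approaches their potency against the susceptible yeast, and shelve those that fail in both atmospheres. The precedent covers only triazoles and one fatty acid synthesis inhibitor, so each fraction needs its own comparison.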